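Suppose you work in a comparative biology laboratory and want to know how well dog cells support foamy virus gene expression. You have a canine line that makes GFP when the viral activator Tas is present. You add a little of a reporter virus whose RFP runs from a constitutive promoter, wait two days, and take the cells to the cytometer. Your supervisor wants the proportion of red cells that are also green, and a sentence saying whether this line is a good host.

A hasty report would see mostly red-only cells and declare the line a poor host. But you should expect that picture even in permissive cells. Red tells you that a genome has arrived and its added promoter works. Green requires Tas, which must get started from a weak internal promoter. A silent or defective genome can pass the first test and fail the second.

So begin by expecting about one red cell in ten to be green. There is little evidence on how widely that number applies, which is why your first step is a low-multiplicity pilot, with a known permissive line alongside. Measure the red fraction, f, and the green share of red cells, p.

Second, size the run. To see k double-positive cells, you need N = k/(f × p). If f is 0.04 and p is 0.1, then 400 events take 100,000 cells. Your relative standard error is sqrt((1 − p)/k), or about 5%. Had you assumed a half, you would have collected a fifth as many. Repeat the calculation for each line, because a tenfold lower share needs ten times the cells.

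Third, report the RFP titer as well as the share. If dog cells repress the internal promoter, your marker will show it mainly as a lower share. Now imagine tying RFP to Tas with a 2A peptide. The inactive majority would vanish, the overlap would look excellent, and the same repression would appear as a lower titer.

Fourth, run your controls. Express linked RFP and Tas constitutively from an unrelated vector, and most red cells should turn green, though you may be supplying more Tas than infection would. Add an integrase inhibitor at 24 hours, and an unchanged 48-hour result argues against secondary spread. To compare integration, count drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, with that inhibitor as a control.

Finally, do not write "latent" until you have shown reactivation. Defective genomes and effects of the cassette can look just the same.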